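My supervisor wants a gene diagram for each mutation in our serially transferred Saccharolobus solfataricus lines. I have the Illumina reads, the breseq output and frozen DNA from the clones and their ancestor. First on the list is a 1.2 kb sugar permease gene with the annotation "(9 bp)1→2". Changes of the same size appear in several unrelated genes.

I shouldn't draw three extra codons yet. This organism is full of active insertion sequences, and a recurring duplication length suggests target sites. breseq can print just that repeat while omitting the element between its copies. I'll sketch the permease as probably interrupted, then see whether clipped reads from each flank enter opposite element ends. Flanking PCR beside the ancestor, with a long extension, should distinguish a kilobase-scale gain from nine bases. If it is confirmed, I'll identify the element by sequencing and draw 1,200 bp + element length + 9 bp.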